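When secretory granules fuse together after actin is disrupted, the quick interpretation is that actin normally keeps them apart. Yet the effect depends on a labelling antibody, which traps their cargo and probably stalls membrane retrieval. Without that antibody, disruption does little to such fusion.

Sparse connections in brain slices can mislead too. The recording pipettes possibly release ATP and GTP that suppress transmission before counting starts, although the traces look healthy. In each case, something introduced for measurement appears to help create the result.

**Worked case**

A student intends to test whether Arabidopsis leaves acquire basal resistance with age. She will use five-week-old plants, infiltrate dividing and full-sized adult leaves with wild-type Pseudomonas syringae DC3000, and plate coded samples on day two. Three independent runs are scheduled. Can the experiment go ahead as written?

The inoculum is her measuring instrument, and coronatine is what it releases. Like the antibody, it may affect one group more than another. Like the pipette solution, it may suppress what she seeks, leading her to conclude that maturity adds nothing.

The plan needs another arm. Wild-type DC3000 can reach equal numbers at both ages, probably because coronatine suppresses salicylic acid defenses, while a coronatine-deficient mutant grows more in young leaves. This is not found consistently across laboratories, so she must test it. She should infiltrate an existing mutant and its parent at OD600 0.0002, confirm equal delivery, and take eight samples per combination at 48 hours. An age gap confined to the mutant would indicate resistance that the wild type overcomes.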